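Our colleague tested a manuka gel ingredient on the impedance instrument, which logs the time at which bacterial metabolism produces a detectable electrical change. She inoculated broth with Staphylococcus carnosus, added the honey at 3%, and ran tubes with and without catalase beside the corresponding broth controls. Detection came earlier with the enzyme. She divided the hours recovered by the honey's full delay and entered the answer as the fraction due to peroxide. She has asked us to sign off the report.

That fraction may be too high. Manuka contains methylglyoxal (MGO), whose inhibition catalase can also weaken. Before signing, request artificial honey with matched MGO, diluted to 3% and run with and without catalase. Keep comparing detection delays over 24 hours, since sub-inhibitory manuka mainly prolongs lag.

Subtract the hours recovered in the MGO tubes from those recovered in honey, then divide by the honey's full delay. This gives a rough lower estimate, and hers is the upper one. The adjustment is unvalidated, so check it by measuring peroxide in the diluted honey.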